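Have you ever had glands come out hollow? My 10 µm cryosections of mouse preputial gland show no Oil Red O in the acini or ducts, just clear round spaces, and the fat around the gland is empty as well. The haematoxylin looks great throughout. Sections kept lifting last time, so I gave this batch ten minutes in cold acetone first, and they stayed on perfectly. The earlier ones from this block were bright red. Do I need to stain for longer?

No, longer staining won't help. The acetone almost certainly dissolved the lipid, which it does even when cold. The empty surrounding fat is the giveaway, and haematoxylin is unaffected because the nuclei remain. Those slides can't be rescued for lipid, but the block should be fine.

To keep both the sections and their lipid:

1. Cut fresh sections onto charged slides, such as Superfrost Plus, and air dry for 30 to 60 minutes, since inadequate drying commonly causes lifting.
2. Fix in 10% neutral buffered formalin or 4% paraformaldehyde for ten minutes, then rinse gently in water.
3. Dip briefly in 60% isopropanol and stain in freshly filtered Oil Red O for your usual time, typically 10 to 15 minutes.
4. Differentiate for a few seconds in 60% isopropanol, rinse and counterstain. Skip acid alcohol and blue in a jar of tap water, as running water and ammonia can loosen sections.
5. Mount in aqueous medium without ethanol or xylene. Avoid pressing the coverslip, which displaces droplets.

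Try one or two slides first, using the surrounding fat as your positive control. If they still lift, switch to chrome alum gelatin coated slides and dry them for longer.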